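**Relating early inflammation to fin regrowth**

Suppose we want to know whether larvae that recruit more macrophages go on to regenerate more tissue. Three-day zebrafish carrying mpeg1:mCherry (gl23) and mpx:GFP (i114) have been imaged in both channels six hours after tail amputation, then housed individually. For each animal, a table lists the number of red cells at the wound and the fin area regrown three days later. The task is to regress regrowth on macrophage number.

Rebuild the predictor first. The red count includes neutrophils that express mCherry, so its slope could credit macrophages with an association belonging to neutrophils. Return to the image slices, assign every cell whose cytoplasm is uniformly red and green to the neutrophils, and regress regrowth on the remaining red cells, including those with green inclusions. With these lines, expect to reassign about a seventh of all labeled cells, against a few percent with mpeg1:GFP and mpx:mCherry. These proportions rest on limited evidence, so report your own beside the regression.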